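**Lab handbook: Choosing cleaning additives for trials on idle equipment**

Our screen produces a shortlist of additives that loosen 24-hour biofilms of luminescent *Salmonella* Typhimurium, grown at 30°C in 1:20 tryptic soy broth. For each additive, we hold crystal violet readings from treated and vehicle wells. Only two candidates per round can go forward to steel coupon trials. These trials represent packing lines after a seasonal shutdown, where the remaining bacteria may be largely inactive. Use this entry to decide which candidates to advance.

Ranking on the screen alone may favor additives that need active cells. Adding a preservative dose of sodium azide (0.02–0.2%) will not reliably expose them, because silencing an established biofilm can take at least thirty times more.

1. **Dissolve azide in the assay broth.** For 6% (w/v), make 0.60 g up to 10 mL. This amount is potentially lethal, so weigh it in a fume hood.
2. **Titrate 0.5–10% on established biofilms.** Include azide-free wells and read luminescence every 15 minutes, ideally overnight. This step matters most, because underdosed cells still respond and make unsuitable additives look promising.
3. **Select the lowest dose and shortest pretreatment that hold the signal at background throughout the assay.** Expect roughly 6% for 2 hours. The evidence for this figure is narrow, so titrate again when the strain, age, medium or surface changes.
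4. **Pretreat, then replace the liquid with additive or vehicle, each with and without azide.** Keep the azide groups at full strength because inhibition is reversible. The washout groups show whether dispersal returns.
5. **Incubate for 2 and 4 hours.** Follow luminescence in a parallel plate to confirm that suppression holds with additive present.
6. **Rinse, then stain with crystal violet.** Rinsing is essential because acid releases toxic hydrazoic acid from azide. After subtracting blanks, calculate percent remaining as 100 × additive absorbance / matched vehicle absorbance.
7. **Check the controls.** Azide alone should preserve biomass. Equimolar sodium chloride (5.4% for 6% azide) tests for salt effects. Viable counts assess survival, since light is only a proxy for ATP.
8. **Advance additives that disperse despite confirmed suppression.** Those that work only after washout probably need active cells. If neither condition disperses, check viability and retest on biofilms never given azide before deciding.

Chemical arrest may differ from natural dormancy, so confirm the finalists on starved biofilms.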